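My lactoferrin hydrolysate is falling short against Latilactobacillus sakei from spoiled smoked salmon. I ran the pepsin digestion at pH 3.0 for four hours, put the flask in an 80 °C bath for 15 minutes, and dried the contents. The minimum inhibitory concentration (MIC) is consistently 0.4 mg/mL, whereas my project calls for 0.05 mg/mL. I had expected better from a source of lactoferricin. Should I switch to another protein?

Retest without the hot bath first, because it can weaken these digests roughly twentyfold. Lactoferricin tolerates heat, but your hydrolysate's activity may rest on other components.

Halve a new digest. Stop one portion by gradually mixing in 1 M NaOH until the pH remains at 8.0, and heat the other as before. Match pH and salt, then assay them together. If heating raises the MIC at least fourfold across independent batches, the loss is probably real. The twentyfold estimate has limited support, so let your measured unheated MIC decide whether to switch.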